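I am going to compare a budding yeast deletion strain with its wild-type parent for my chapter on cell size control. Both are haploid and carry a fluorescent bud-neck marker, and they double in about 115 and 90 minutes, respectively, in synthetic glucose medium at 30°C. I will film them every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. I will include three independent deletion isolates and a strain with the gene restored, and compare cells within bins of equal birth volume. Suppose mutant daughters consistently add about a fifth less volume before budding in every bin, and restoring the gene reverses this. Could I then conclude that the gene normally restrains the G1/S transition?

The volume a daughter adds before budding depends on both how long she waits and how fast she grows. A gene that restrains G1/S should lengthen the wait, so we need to know whether a fifth less volume really means an earlier transition.

Measurement noise is unlikely to mislead us. Three-minute frames are short against a daughter's G1 of perhaps forty minutes, and even with 40% scatter between cells, 300 daughters fix the overall mean to about 2%. Differences in birth size are handled by the bins. A stray mutation is also improbable, given three independent isolates and reversal when the gene is restored.

Growth rate is harder to set aside. Doubling times of 115 and 90 minutes mean that the mutant accumulates volume at about 90/115, or 78%, of the parental rate. That is already a deficit of about a fifth. If we take two daughters born at 30 femtolitres and let each grow exponentially for exactly forty minutes, the parent adds about 10.8 femtolitres and the mutant about 8.2. We get 24% less added volume with no change in timing, and a similar shortfall in every bin. A perfect size threshold would make the slower cell wait and catch up, but daughter size control is imperfect, and slower growth itself tends to lower the size at budding. Restoring the gene would restore growth too, so the rescue cannot separate these explanations.

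Population doubling times do not tell us the growth rate specifically during G1, but the films will. They also contain the interval from birth to budding, which should be shorter if the deletion releases a brake.

So no, we could not draw that conclusion, and the risk that slower growth explains the whole effect is high. We should compare G1 duration and G1 growth rate within the same birth-volume bins, and argue for restraint only if mutant daughters bud sooner, adding less volume than their slower growth predicts.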